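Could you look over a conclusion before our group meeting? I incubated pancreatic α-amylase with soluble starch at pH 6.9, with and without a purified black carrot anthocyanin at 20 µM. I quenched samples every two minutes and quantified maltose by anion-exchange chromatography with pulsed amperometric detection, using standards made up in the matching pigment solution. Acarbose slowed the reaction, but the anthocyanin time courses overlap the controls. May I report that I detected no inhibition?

Yes, you may. Black carrot preparations can conceal inhibition when the rate comes from chloronitrophenol absorbance at 405 nm, and that calls for a measurement without light. You already have one, because you separated maltose and detected it electrochemically. Fit the initial slopes, calculate 100 × (1 − treated slope/control slope), and give the confidence interval. State that inhibition was undetectable at 20 µM under your conditions. Potency findings vary among laboratories, so verify your stock concentration and run cyanidin-3-glucoside alongside it before making a broader claim.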